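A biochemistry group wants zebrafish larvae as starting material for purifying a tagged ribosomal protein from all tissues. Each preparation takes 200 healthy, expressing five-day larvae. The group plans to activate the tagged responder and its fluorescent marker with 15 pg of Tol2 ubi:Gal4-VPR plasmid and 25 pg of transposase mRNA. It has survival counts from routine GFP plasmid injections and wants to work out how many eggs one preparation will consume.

Start with how a usable larva arises. Transposase integrates the plasmid, the ubiquitin promoter keeps making driver, and each embryo receives a somewhat different expression level, x. Let p(x) be the share of embryos at that level, s(x) their chance of being healthy on day five, and b(x) the chance that a healthy one is adequately bright. The usable fraction is then

f = Σ p(x)s(x)b(x),

and the eggs required are N = 200/f.

An expression level contributes only if it permits both health and brightness. Routine GFP counts cannot predict this overlap, because s depends on the protein being made. At the planned dose, Gal4-VPR leaves practically no survivors, and any exceptions probably sit at low x, where b is small. Every term is therefore tiny, and raising N changes none of them.

QF-VPR activates reporters similarly, yet most embryos tolerate the same dose. With VPR shared, the extra toxicity points to Gal4's DNA-binding domain, through an unknown mechanism. The procedure follows from this.

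1. Improve s by adopting QF-VPR and a QUAS responder. If Gal4 is unavoidable, test inducible expression or far less plasmid, knowing that no safe ubiquitous dose is established.
2. Vary p by injecting 1, 3, 7.5 and 15 pg into roughly 100 embryos each, spread over three clutches. Retain transposase so that exposure matches production runs.
3. Give other siblings transposase alone or with a frameshifted driver. If both remain well, the driver protein explains the excess losses.
4. Tally normal, deformed and dead animals through day five. Estimate f as healthy, bright larvae over all eggs injected, and confirm the tagged protein by immunoblot.
5. Compute N and add a reserve. If f were one third, N would be 600, and 750 would be sensible. If f remains near zero, alter the construct again.

The ranking comes from one laboratory and applies to zebrafish, so measure f locally and do not assume it transfers to other species.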